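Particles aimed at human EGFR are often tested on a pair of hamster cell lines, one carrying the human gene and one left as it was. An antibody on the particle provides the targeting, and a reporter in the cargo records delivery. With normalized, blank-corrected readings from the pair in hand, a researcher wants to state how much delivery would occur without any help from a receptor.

Each reading is U = R + N, where R is receptor-mediated delivery and N is nonspecific uptake. Using parental U as N assumes R = 0, yet even an antibody that misses mouse EGFR may bind hamster EGFR.

Saturating the same epitope with free antibody, before and during exposure, removes R. The blocked reading is thus B = N, giving R = U − B.

So block both lines and use each one's B as its background. Reproducibly positive parental U − B suggests hamster EGFR. Evidence for that route is limited, and knockdown or knockout would test it.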